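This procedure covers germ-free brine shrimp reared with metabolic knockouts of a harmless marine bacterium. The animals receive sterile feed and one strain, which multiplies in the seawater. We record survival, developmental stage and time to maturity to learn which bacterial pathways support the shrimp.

1. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside germ-free controls. This design rests on limited mosquito evidence and needs checking in shrimp.
2. Screen every mutant at the lowest reliable dose, normally 10³, with equal feed. This is the critical step. Starting at 10⁸ can hide defects entirely, probably because animals eat the broth-grown inoculum.
3. Wash and dilute cells in sterile seawater to remove broth. Add a volume equal to target density × final volume ÷ stock density, and verify by plating.
4. Count bacteria in water and washed animals through late development, because failed growth or colonization can resemble failed nutrition. Strains unable to multiply are unsuited to low doses.
5. Analyze the proportion maturing with a binomial mixed model. Include experiment and vessel as random effects, because animals reared together share conditions.
6. Repeat hits at 10⁸, where rescue is consistent with compensation by biomass.
7. Complement hits with normal counts to confirm the gene's role. Retest those with low counts at intermediate doses, because their cause remains unclear.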